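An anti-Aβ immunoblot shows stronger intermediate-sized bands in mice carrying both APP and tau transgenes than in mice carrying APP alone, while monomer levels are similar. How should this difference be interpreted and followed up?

Tau may change how Aβ assembles or is cleared, but the bands need identifying before you call them oligomers. Similar monomer levels don't establish equal production or total Aβ, and SDS can both create and disrupt assemblies.

I'd follow up in this order:

- Establish identity. Antibodies such as 6E10 also recognize APP and its fragments, including C99 at roughly 12 to 14 kDa. Probe parallel blots with APP C-terminal and Aβ40 or Aβ42 end-specific antibodies.
- Exclude background. Include non-transgenic mice and a secondary-only blot, since endogenous mouse IgG runs near 25 and 50 kDa. Also run tau-only mice expressing at least as much tau, because 6E10 may cross-react with human tau near 55 kDa, mimicking an Aβ dodecamer. This is unconfirmed, so if that lane shows a matching band, test whether tau immunodepletion removes it, and exclude it from Aβ totals until identified.
- Confirm the difference. Use several animals per genotype, matched for age, sex and background, with unsaturated exposures and total-protein normalization. Check full-length APP for differences in expression.
- Test assembly independently. Separate soluble extracts by size exclusion or use an oligomer-selective immunoassay, and measure soluble and insoluble Aβ by ELISA.

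If the bands track with APP fragments, investigate processing or fragment clearance. If they contain Aβ and the difference holds under native conditions, you have good evidence for altered assembly or oligomer turnover. Co-immunoprecipitation can then test association with tau, while lowering tau tests whether the effect depends on it. Use fresh aliquots processed together, because handling alone can shift these bands.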